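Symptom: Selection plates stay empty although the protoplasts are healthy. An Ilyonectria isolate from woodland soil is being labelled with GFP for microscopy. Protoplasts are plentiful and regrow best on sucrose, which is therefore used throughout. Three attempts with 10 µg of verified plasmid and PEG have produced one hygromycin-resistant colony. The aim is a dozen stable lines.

Likely cause: The sugar that best supports regrowth can nearly fail during DNA delivery. In Ilyonectria, mannitol can give tens of times more transformants than sucrose or sorbitol, or the only ones.

Remedy: Make buffer containing 20 g mannitol, 0.735 g calcium chloride dihydrate and 5 mL of 1 M Tris-HCl (pH 8.0) per 100 mL. This is nearly saturated, so warm it and watch for crystals. Prepare 40% PEG4000 in the same buffer.

Ice 200 µL of protoplasts (2 × 10⁷/mL in buffer) with 10 µg plasmid for 30 minutes. Slowly add 1 mL PEG solution and wait another 30 minutes. Recover overnight at 20 °C in medium containing 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre. Embed in that medium with agar and 10 µg/mL hygromycin, then subculture at 25 µg/mL.

Check: Evidence for this preference is limited, so test all three sugars against 20%, 40% and 60% PEG on your isolate. After six subcultures, verify lines by PCR and fluorescence against the wild type.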